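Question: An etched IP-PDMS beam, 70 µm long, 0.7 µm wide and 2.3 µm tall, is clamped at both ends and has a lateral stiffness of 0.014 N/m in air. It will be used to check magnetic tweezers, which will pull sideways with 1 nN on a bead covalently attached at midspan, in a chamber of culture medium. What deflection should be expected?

Model answer: Bead slippage is the familiar concern, but covalent attachment deals with it.

Dividing force by the stated stiffness gives about 0.07 µm, but assumes that a spring constant travels unchanged between environments. Where a fine strand is held between rigid supports, residual tension can supply much of that constant, and new surroundings can alter it. This may be what happens in IP-PDMS, though the size of the change has to be known from measurement: immersion makes these beams about six times more compliant.

Expect roughly 0.4 µm, with little further change on warming or over two days. Someone using the air value would conclude that the tweezers pull six times too hard. Someone using a model without prestress would predict three to eight times too much movement and judge them weak.

Treat 0.4 µm as provisional. Before assessing the tweezers, calibrate this beam by AFM in liquid, pushing across its width at midspan to at least 1 nN. Use that stiffness alone, neither swapping it for a modelled value nor scaling it towards one.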